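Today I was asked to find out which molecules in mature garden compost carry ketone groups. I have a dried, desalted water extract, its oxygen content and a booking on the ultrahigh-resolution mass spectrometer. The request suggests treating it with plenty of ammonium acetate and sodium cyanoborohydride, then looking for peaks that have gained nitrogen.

I cannot assume that plenty is safe. Labeling can peak and then drop, so an overdose could make this compost look ketone-poor. That evidence comes from river material, so I need my own curve. I will calculate oxygen millimoles as milligrams times oxygen fraction over 16, then run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10 beside reagent-free controls. Acidification belongs in the hood because of hydrogen cyanide. I will keep the dose where nitrogen-containing signal and extracted nitrogen both peak. Further conversion should come from longer stirring, at some cost in carbon recovery.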